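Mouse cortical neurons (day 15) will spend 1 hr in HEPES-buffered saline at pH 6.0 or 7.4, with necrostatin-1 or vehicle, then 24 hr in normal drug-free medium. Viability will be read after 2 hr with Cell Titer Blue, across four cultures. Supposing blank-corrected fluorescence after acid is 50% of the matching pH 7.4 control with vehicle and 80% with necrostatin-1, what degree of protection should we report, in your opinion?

Your readout relies on resazurin reduction being proportional to the number of living cells. That works best in uniform cell lines, where each cell has similar reducing activity and the medium is the same throughout. Your neurons reduce the dye well and do not divide, so the main question is whether the survivors have comparable metabolism when you read them.

Acid does suppress metabolism, and necrostatin-1 could have metabolic effects of its own. To create this result without saving any cells, though, the drug would have to leave acid-treated neurons reducing dye 60% faster than their vehicle counterparts a full day after removal. Intracellular pH should recover long before then, all wells are read in normal medium, and normalising to the matching pH 7.4 control cancels any general drug effect. Some lingering impairment is possible, but it is unlikely to explain a gap this large.

Cortical cultures can also contain glia, which contribute signal and tolerate acid differently. A steady glial contribution would make the neuronal loss larger than it appears, but it would cancel from the fraction of lost signal that is rescued.

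I would report that necrostatin-1 raised viability from 50% to 80% of control, a gain of 30 percentage points, and so prevented about 60% of the acid-induced loss, calculated as (80 − 50)/(100 − 50). Describe this as viability measured by Cell Titer Blue at 24 hours, with the interval across your four cultures.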